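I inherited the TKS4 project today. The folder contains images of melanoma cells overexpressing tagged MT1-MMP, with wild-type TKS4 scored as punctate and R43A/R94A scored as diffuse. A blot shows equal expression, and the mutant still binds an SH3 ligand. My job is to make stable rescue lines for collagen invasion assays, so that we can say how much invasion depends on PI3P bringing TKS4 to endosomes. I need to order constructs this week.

The rescue only answers that question if my mutant selectively loses lipid binding. In TKS5, the equivalent pair does two jobs. R42A removes detectable lipid binding while mostly sparing MT1-MMP association and recruitment. R93A mostly spares lipid binding and removes the other two. TKS4 R43A and R94A follow the same localisation pattern, so I could end up blaming PI3P for a lost protein association. The blot and SH3 control cannot exclude that, because neither tests what the PX domain associates with.

First, I will order both single mutants, treating their assignments as hypotheses.

Second comes the deciding experiment. I will test each for lipid binding and MT1-MMP co-immunoprecipitation, as full-length TKS4 and as the isolated PX domain. Our marker may be the recruiter. I want mutants that lose one activity and keep the other, which also argues against gross misfolding.

Third, I will segment endosomes and measure their fluorescence at comparable TKS4 levels, since punctate-or-diffuse scoring hides partial losses. MT1-MMP must stay constant because extra partner can drive recruitment.

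Fourth, I will film wild type while adding 6 µM SAR405, which depletes endosomal PI3P within 15 minutes. Any pool held by another lipid should stay put.

Fifth, I will compare full-length and tail-deleted MT1-MMP in knockout cells, since endogenous protein could mask a requirement for the cytosolic tail.

If mutants and perturbations agree, I can say both inputs contribute and build wild-type, R43A and R94A lines, with R43A addressing lipids. Until then, our images show only that an intact PX domain is needed.

I should remember that strips can miss residual bilayer binding, which liposomes would help check, and that co-immunoprecipitation may reflect indirect association. The evidence also rests mainly on MT1-MMP overexpression, so I will check recruitment at endogenous levels, where lipids might matter more.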